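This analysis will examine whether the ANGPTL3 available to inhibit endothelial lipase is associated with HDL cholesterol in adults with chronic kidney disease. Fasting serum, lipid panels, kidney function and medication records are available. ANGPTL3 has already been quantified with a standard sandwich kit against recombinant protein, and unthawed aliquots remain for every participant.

The primary exposure will be trimeric ANGPTL3. Limited evidence suggests that serum ANGPTL3 is mostly inactive monomer, which two-epitope kits also count, probably overstating trimers more than twofold. We will therefore reassay aliquots using one monoclonal for both capture and detection, which requires an oligomer, against a verified trimer calibrator. In size-fractionated serum, added wild type must raise the early trimer peak, while added monomeric L124A must leave it nearly unchanged. HDL will be regressed on trimer concentration, with total ANGPTL3 and the trimer-to-total ratio reported alongside.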